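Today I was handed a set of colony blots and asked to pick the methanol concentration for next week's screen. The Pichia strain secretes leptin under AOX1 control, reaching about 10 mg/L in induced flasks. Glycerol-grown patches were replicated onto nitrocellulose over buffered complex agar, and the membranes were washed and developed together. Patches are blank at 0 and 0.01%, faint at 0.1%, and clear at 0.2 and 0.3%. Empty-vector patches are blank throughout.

My first question is whether I can read this series at face value. Leaving out methanol can fail as a baseline when a strain secretes grams per liter. There, a little uninduced output probably builds up on the membrane until the stain saturates, and every dose looks alike.

This strain makes about 10 mg/L, around a hundredth of that level. Its methanol-free patches match the empty-vector patches, and the color climbs through a faint intermediate. Uninduced secretion is plainly not filling the visible range, so the ordinary reading holds: methanol is inducing leptin secretion. The blank empty-vector patches also give me no reason to suspect the antibody or leftover cell phosphatase.

I will therefore take the lowest dose that stains clearly, which is 0.2%. Next week's plates will use the same agar, incubation period and development time, with the usual empty-vector patch on each membrane. Choosing this dose needs no further experiment, so I can send the recipe to the media kitchen this afternoon.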